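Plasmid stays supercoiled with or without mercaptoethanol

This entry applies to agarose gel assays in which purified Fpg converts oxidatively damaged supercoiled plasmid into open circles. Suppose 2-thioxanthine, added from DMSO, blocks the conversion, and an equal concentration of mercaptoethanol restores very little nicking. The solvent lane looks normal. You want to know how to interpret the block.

Cause: The compound forms a disulfide during storage in DMSO. This species inactivates Fpg by oxidising its zinc-binding cysteines and freeing the metal, probably through thiol/disulfide exchange. Thiols are poor protectors here. With compound and thiol both at 10 mM, zinc still leaves at half or more of its unprotected rate, so the mercaptoethanol lane cannot dismiss oxidation.

Action: Run four reactions containing solvent, 1 mM TCEP, 0.2 mM compound, or compound plus TCEP. Always add TCEP before Fpg. This fivefold excess largely preserves activity.

Because a gel cannot show finger damage, also mix 5 µM Fpg with 100 µM of the zinc indicator PAR and add 10 mM compound. Record absorbance at 500 nm with and without 10 mM mercaptoethanol, and compare rates against solvent and reductant-only blanks. Check protein mass, and test the stock for disulfide by LC-MS.

Decision: Expect open circles in the TCEP-protected lane, zinc release and disulfide in the stock. Then score the block as oxidative inactivation and retire that stock from binding experiments.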